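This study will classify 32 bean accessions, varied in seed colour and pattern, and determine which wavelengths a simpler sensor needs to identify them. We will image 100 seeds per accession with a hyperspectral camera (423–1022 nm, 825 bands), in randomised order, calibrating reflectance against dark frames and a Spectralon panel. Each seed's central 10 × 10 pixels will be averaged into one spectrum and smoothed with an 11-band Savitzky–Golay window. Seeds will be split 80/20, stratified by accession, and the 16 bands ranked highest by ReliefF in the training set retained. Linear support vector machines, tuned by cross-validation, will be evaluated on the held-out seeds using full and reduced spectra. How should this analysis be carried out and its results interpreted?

Your bands are about 0.73 nm apart, whereas seed-coat pigments produce features tens of nanometres wide. Neighbouring bands are therefore nearly duplicates, and smoothing over about 8 nm makes them more alike still. ReliefF does not penalise redundancy, so when one band scores highly, its neighbours will too. Sixteen adjacent bands cover only about 12 nm, roughly one ordinary filter. Your top 16 will probably fall in one or two narrow clusters, which could discard much of the contrast needed to separate 32 accessions.

Averaging the central patch also removes pattern and may capture a stripe in one seed and background in another. This will add scatter for mottled accessions, but it affects both models and is unlikely to overturn their comparison.

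Calibrate, trim noisy end bands, smooth and split as planned, keeping scaling, band selection and tuning inside the training folds. Plot the selected wavelengths and inspect their correlations. Alongside the ReliefF top 16, use a method that accounts for redundancy, such as forward selection or ReliefF with a minimum spacing of roughly 20 nm, and include 16 evenly spaced bands as a baseline. Choose the band count by cross-validation, average the bands to realistic filter widths, and evaluate the final models once on the 640 held-out seeds, reporting accuracy and confusion matrices.

I would expect the full spectrum to classify well, with errors mainly among similar-looking accessions, and the ReliefF top 16 to do noticeably worse. That drop would not show that 16 bands are too few, nor would the selected cluster specify the sensor you need. It would identify one informative region sampled repeatedly. A well-spread set should recover much of the loss, so base the sensor on the smallest non-redundant set that approaches full-spectrum accuracy, and confirm it on a separate seed lot.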